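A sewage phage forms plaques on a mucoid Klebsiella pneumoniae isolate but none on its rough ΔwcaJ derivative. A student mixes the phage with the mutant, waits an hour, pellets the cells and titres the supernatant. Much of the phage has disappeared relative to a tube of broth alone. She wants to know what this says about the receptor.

Start with how phage disappears. With cells in excess, the free fraction is approximately exp(−kNt), where k is the adsorption constant, N is cell density and t is time. For independent routes, k = k(residual capsule) + k(other). One mutant supplies only the sum.

Roughness does not make the first term zero, because even ΔwcaJ may retain large polymer. Slow binding also accumulates: losing a fifth every 10 minutes means losing about three quarters in an hour. An equally rough mutant might bind almost nothing.

Separating the terms therefore requires varying the residue and observing it. Take the wild type and at least two different capsule mutants. Purify hot phenol–water extracts from about 10⁹ CFU each, and compare polymer sizes by 12% SDS-PAGE with alcian blue. Silver-stain lipopolysaccharide separately. Holding N constant, calculate 100 × (1 − free titre / time-matched cell-free titre) at 10 and 60 minutes, stopping productive hosts before progeny emerge.

Binding confined to polymer-bearing strains favours the first term, while binding without polymer favours the second. Support for this link is correlational and differs between laboratories, so verify yours with capsule antiserum and complementation.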